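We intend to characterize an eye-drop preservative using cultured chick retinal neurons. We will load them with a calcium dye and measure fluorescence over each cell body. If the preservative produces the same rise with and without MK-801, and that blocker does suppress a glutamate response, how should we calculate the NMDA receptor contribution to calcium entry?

Measure ⁴⁵Ca uptake before calling that contribution zero. Fluorescence reflects somatic free calcium, whereas tracer accumulates throughout the cells. In some cultured neurons, imaging consequently misses NMDA receptor influx, so check yours at several concentrations.

Ten-minute counts, U, comprise basal plus evoked uptake. MK-801 can lower basal uptake too, so each condition needs its own subtraction:

E = U(preservative) − U(vehicle)

Eₘ = U(preservative + MK-801) − U(MK-801 alone)

If E − Eₘ is reliably positive, report NMDA receptor-dependent influx that imaging missed. Otherwise, report no detectable contribution.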